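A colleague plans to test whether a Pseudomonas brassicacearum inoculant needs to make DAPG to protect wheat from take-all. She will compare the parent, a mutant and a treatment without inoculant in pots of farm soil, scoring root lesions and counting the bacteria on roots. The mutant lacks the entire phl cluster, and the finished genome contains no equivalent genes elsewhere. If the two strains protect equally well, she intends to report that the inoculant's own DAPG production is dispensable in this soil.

Start by asking which enzymes the mutant retains, because that decides what equal protection would mean. Here it retains none of the pathway, and her interpretation is sound.

The difficulty with such comparisons comes when only an early step is removed. A strain lacking just phlD still has the genes for converting phloroglucinol to DAPG. In Pseudomonas protegens lacking GacA, such a mutant makes DAPG on agar when given phloroglucinol, so its failure to produce in ordinary culture cannot settle what it does in soil. Her deletion removes the converting enzymes too, and nothing elsewhere in the genome replaces them. Any phloroglucinol in the soil would therefore leave her conclusion intact. Neither a feeding experiment nor a separate late-step mutant is needed.

She can follow her routine:

1. Confirm the identity of both stocks and prepare inocula of equal density.
2. Fill replicate pots from one mixed batch of soil, assign the three treatments and randomize their positions.
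3. Score lesions without knowing the treatments, and confirm that the parent reduces disease relative to pots without inoculant.
4. Compare root populations, so that poor establishment is not mistaken for a direct effect of losing the antibiotic.
5. Estimate the difference in protection between the strains with a confidence interval, and check that it is narrow enough to exclude a loss that would matter.

Her proposed wording has the right scope. It concerns production by this inoculant in this soil, and makes no claim about DAPG from resident bacteria or about which other mechanism protects the wheat.

The plan is approved as written. If protection is equivalent, she should report that the strain's own DAPG production is dispensable under these conditions.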